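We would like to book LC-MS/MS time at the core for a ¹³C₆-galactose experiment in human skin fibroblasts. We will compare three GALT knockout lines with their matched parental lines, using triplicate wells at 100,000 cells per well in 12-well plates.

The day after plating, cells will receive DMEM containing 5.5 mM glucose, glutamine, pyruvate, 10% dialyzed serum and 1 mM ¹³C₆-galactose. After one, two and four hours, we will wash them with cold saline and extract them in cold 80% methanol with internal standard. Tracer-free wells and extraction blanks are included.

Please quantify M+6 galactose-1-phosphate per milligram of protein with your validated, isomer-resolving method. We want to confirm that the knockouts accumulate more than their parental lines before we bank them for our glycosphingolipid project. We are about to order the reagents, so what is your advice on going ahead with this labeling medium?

The feature I would question in this medium is the 5.5 mM glucose, because it shares transporters with galactose and is present in excess. It should slow tracer uptake, but competition at that concentration is only partial, and galactokinase does not depend on the cells being short of glucose. With 1 mM galactose outside, I expect the knockouts to keep making galactose-1-phosphate while the parental lines pass it onward through GALT.

The glucose also protects your comparison. On galactose alone, the most affected knockout cells could become stressed, detach and leave with the saline wash, so you would underestimate accumulation. With glucose, glutamine and pyruvate available and only four hours of exposure, I see little risk of that. Dialyzed serum keeps unlabeled free galactose low, and any galactose-1-phosphate the cells make from unlabeled sources will not appear as M+6.

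I also considered whether the M+6 signal could include something else. Parental cells can convert the tracer into labeled glucose-1-phosphate and glucose-6-phosphate, which have the same mass as your analyte and could hide the difference between lines. The validated method resolves those isomers, so that concern falls away. Tracer-free wells and blanks cover background, while cold methanol and the internal standard are appropriate for stopping metabolism and tracking recovery.

At 100,000 cells per well, the parental signal may be near the quantification limit, especially at one hour. That would make a fold change imprecise, but a clearly measurable knockout signal above it would still answer your question. Three time points make it unlikely that you will miss the accumulation, and three matched pairs guard against a peculiarity of one line.

I am fairly confident that true GALT knockouts will separate clearly from their parental lines under these conditions. Order the reagents and book the time with the medium as written.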